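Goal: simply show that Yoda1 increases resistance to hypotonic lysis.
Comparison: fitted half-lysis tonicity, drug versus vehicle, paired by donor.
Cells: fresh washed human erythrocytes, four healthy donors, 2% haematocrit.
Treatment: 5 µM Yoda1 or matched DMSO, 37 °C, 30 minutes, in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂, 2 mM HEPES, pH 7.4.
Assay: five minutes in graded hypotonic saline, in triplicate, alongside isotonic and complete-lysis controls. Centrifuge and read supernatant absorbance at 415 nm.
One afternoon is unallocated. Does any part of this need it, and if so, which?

At 2% haematocrit you have about 200 million cells per millilitre, so 5 µM Yoda1 supplies over ten million molecules per cell. Even with considerable partitioning into membranes, that dwarfs the number of Piezo1 channels. Calcium is similarly plentiful, at 2 mM outside against the micromolar level needed inside to open the Gardos channel. The resulting loss of KCl and water takes minutes, so half an hour should leave the cells with more room to swell before bursting.

Could the escaping potassium stall that process? The cells contain roughly 100 mmol per litre, so even complete release would raise the bath from 4 to only about 6 mM, and the initial outward gradient is ample. The lack of glucose and the light buffering would matter more over hours. Calcium pumping may drain ATP in treated cells, but the potassium loss is passive, and any such drain is itself a consequence of the drug.

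Water crosses the red cell membrane in well under a second, making five minutes plenty for osmotic lysis. Diluting Yoda1 at that stage will not undo its effect, because pumping the lost potassium back takes hours. Carried-over saline raises the final tonicity equally in both arms, and matched DMSO covers the solvent.

Haemoglobin absorbs strongly at 415 nm. Your undiluted suspension would give an absorbance near 50 per centimetre if fully lysed, but a typical 25-fold dilution into the test saline and a half-centimetre plate path bring that to about one. Your complete-lysis controls already show whether the top of the curve is readable, while the isotonic controls reveal any lysis caused by treatment alone.

Pairing removes baseline differences between donors, and four is reasonable for the substantial shift expected. Blockers or volume measurements would address mechanism, which goes beyond your stated goal. Nothing here needs the spare afternoon, so run the experiment as designed.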